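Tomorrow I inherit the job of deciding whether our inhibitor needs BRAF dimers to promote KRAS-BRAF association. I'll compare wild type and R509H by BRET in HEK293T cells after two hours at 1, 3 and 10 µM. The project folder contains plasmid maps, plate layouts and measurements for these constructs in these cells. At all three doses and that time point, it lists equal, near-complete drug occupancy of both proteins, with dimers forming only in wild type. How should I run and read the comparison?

I need the mutant to differ from wild type in dimer formation while carrying just as much drug. Comparisons with R509H go wrong when that fails. The mutation can weaken type I inhibitor binding, making a poorly occupied protein look dimer-dependent, and some compounds dimerize it anyway. Here, occupancy is equal and only wild type dimerizes, in my cells and under my treatment conditions. I can go straight to the ordinary comparison.

1. I'll transfect the KRAS acceptor with each BRAF donor, using the established DNA amounts, and include donor-only wells for background.
2. I'll put both variants on every plate and treat replicate wells with vehicle or 1, 3 or 10 µM inhibitor, holding DMSO constant.
3. After two hours at 37 °C, I'll add luciferase substrate and read donor and acceptor emission.
4. I'll divide acceptor by donor and subtract the donor-only ratio. Then I'll subtract each variant's own vehicle value, since my question concerns the association that the drug adds.
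5. I'll repeat with independent transfections on separate days. Wells within a day will be averaged, so that each transfection counts once.
6. At each dose, I'll estimate the difference between the wild-type and mutant responses, with a confidence interval. Three nearly saturating doses call for comparing response sizes, so I'll plot those directly.

The reading is then straightforward. If wild type gains KRAS association and R509H does not, the drug is sitting on the mutant without producing either dimers or the response, and I'll report support for a dimerization requirement. If both gain association to a similar extent, the response is occurring without induced dimers, and I'll report support for independence. If the mutant keeps part of the response, I'll give the fraction retained as the part that proceeds without those dimers. I'll seed the cells tomorrow and use the existing plate layout.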